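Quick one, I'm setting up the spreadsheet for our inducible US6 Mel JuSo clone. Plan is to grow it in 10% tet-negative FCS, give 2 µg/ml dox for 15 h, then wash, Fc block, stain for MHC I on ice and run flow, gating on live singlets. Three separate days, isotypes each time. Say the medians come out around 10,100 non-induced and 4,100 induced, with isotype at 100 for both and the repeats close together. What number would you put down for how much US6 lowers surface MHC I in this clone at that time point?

Let's follow a cell through those 15 hours. Dox enters, US6 accumulates and blocks TAP, and new class I molecules run short of peptide and largely stay in the ER. Molecules already on the surface gradually turn over, so some of the remaining signal predates induction. That matters for estimating maximal inhibition, but it belongs in our 15-hour measurement. Once we wash and chill the cell, trafficking essentially stops, so it cannot replenish its surface during staining.

The cell also experiences dox itself, so could that lower class I? Dox can impair mitochondrial translation and alter metabolism, particularly over days or at higher doses. Here we have an ordinary induction dose overnight, and it would need to more than halve an abundant surface protein to explain the result. Any direct effect is likely to be small beside that drop. Dox-treated parental cells could measure it, but we needn't hold up the entry.

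Subtracting the isotype gives us 10,000 non-induced and 4,000 induced, so 40% remains. We should put down about a 60% reduction in surface MHC I at 15 hours relative to non-induced cells, calculating it for each day and averaging the three.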